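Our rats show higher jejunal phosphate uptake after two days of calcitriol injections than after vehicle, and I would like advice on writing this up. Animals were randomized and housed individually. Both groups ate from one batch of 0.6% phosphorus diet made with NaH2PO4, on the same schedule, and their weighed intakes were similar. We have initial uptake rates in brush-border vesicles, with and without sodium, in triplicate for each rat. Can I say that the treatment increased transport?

Yes, provided the usual analysis supports the difference. The salt would matter if you had created a high-phosphate group by adding more NaH2PO4, because that makes the food more acidic as well. Such comparisons call for pH-matched diets, although findings on whether acidity alters the intestinal response are mixed and need checking side by side. Your groups ate similar amounts of a single batch, so diet acidity did not differ between them. You need no reformulation or extra diet group.

Proceed in the ordinary way. Subtract sodium-free uptake from uptake with sodium, normalize to vesicle protein, and average the triplicates to obtain one value per rat. Verify that brush-border marker enrichment was comparable between groups and that your time point lay in the linear range. Then compare treatments with Welch's t test, if its assumptions are reasonable, and give the difference with its confidence interval.

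State that calcitriol increased sodium-dependent phosphate uptake in jejunal vesicles, and describe the diet in your methods. Avoid extending the claim to total absorption, since vesicles do not measure passage between cells.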